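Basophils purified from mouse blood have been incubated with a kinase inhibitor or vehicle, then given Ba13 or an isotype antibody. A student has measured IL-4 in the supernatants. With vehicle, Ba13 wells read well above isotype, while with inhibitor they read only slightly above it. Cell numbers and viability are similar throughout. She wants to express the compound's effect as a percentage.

A hasty verdict would wrongly blame the low readings on Ba13. That worry belongs to digested lung, where Ba13 can fail and a 3-hour MAR-1 stimulation is preferable, although laboratories differ and you should compare both there. These cells came from blood, and their vehicle wells show that the trigger works.

Proceed normally. Each reading is background plus induced release, so induced release, R, equals the Ba13 reading minus its matched isotype. The fraction remaining is R(inhibitor)/R(vehicle). Percent inhibition is therefore 100 × [1 − R(inhibitor)/R(vehicle)].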